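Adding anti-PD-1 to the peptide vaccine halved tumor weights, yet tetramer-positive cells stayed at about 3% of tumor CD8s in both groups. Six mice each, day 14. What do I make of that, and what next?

Most likely, anti-PD-1 improved the cells' function or increased CD8 density overall, and neither would change that percentage. It could also be helping T cells against other tumor antigens.

1. Calculate total and tetramer-positive CD8s per milligram, using your existing data if you have absolute counts, or CD8 staining of saved sections. Higher density suggests expansion or recruitment.
2. Restimulate fresh digests with peptide for five hours with brefeldin A, then stain for IFN-γ and TNF. Brighter IFN-γ and more TNF coproduction among responders suggest better function. Compare responder and tetramer frequencies side by side rather than as a functional fraction, since tetramer can miss tumor cells with sparse or low-affinity TCRs, particularly against self antigens.
3. If neither changes, test splenocytes against other tumor epitopes by ELISpot.

For the repeat, use counting beads, include untreated and anti-PD-1-only groups to establish whether the vaccine contributes, and harvest a cohort just before growth curves separate, since day 14 may miss the peak.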